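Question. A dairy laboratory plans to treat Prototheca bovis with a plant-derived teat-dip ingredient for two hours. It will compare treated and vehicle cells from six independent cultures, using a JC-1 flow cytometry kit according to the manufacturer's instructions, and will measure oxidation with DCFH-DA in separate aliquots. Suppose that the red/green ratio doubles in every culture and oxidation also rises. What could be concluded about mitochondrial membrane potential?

Model answer. Any conclusion would rest on a rule for translating colour into voltage that was established in quite different cells. A reporter responds to its surroundings as well as to its intended target, so a borrowed rule can fail, and fail identically in every replicate. Here the rule would yield "hyperpolarization", although the potential might have fallen or stayed put. Increased oxidation makes mitochondrial involvement more plausible, but cannot supply a direction.

There is a particular reason for doubt. In the related P. wickerhamii, the depolarizing agent CCCP can raise the JC-1 ratio. That finding is narrowly based and unexplained, so in P. bovis it is a suspicion to test.

As planned, the experiment supports only an increased ratio, possibly reflecting mitochondrial perturbation, in an unvalidated assay. To go further, stain vehicle, treated cells and several CCCP concentrations together, and subtract dye-free backgrounds. If the usual rule holds, CCCP should bring the ratio clearly below vehicle. An unchanged or increased ratio leaves the direction unknown. Check propidium iodide entry at the same dose and time, since leaky cells may stain differently. Claim hyperpolarization only if JC-1 passes its control and a second potential probe, passing its own, agrees.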